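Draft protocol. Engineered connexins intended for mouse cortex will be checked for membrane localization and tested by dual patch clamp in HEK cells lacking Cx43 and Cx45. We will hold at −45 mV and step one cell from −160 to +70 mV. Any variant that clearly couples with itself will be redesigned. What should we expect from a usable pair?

Comments. Native HEK coupling is the obvious concern, and the double knockout reduces it without abolishing it, so judge self-coupling against untransfected knockout pairs.

The draft also rejects proteins before they reach the animal, which can mislead when the test cell is unlike the destination. An engineered connexin can, inexplicably, self-couple in frog oocytes but not detectably in mammalian cells. Your recordings are already mammalian, however, and are the proper basis for redesign. Expect a usable pair to conduct together, with each self-pairing at background. Proceed as drafted.

1. Record about ten cell pairs per condition.
2. Compare current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.
3. Redesign the variants that self-couple.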